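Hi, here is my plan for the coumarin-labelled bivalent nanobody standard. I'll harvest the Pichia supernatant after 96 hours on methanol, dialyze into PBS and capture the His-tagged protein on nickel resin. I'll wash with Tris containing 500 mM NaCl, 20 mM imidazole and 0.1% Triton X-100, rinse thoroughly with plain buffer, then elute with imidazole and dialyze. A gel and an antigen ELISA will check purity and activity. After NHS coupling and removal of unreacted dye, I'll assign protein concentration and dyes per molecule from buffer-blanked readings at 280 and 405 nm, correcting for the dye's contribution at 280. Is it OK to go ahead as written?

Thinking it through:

The quantities I want are protein concentration and dye loading, and both will come from two absorbances. That works if protein and coumarin are the only things absorbing at 280 nm, and coumarin is the only thing absorbing at 405 nm. So what else could reach the cuvette?

Triton absorbs strongly at 280 nm, but a thorough rinse while the protein is on the resin should remove most of it. Imidazole and Tris should leave during dialysis, which also protects the NHS reaction, assuming the final buffer is free of amines. Unreacted dye has its own removal step.

That leaves the culture itself. After four days on methanol, Pichia supernatant is often yellow, green or brown, and its pigments can follow secreted proteins through purification. Anything large or bound to protein would survive dialysis. Salt and detergent may strip some away, but I can't assume that they clear it from this nanobody. Such material can absorb at both wavelengths, so it would be counted as coumarin at 405 nm and would also distort the corrected protein reading. Would anything reveal that? A buffer blank contains no pigment, the gel could show one clean band, and the ELISA could show good binding. I am unsure how much pigment will remain, but I think carryover is a real risk, and an error in a standard passes into everything calibrated against it.

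I would keep the purification but change the quantification. Hold back some unlabelled nanobody, take it through the same coupling buffer and cleanup without dye, and scan it from 250 to 600 nm at a comparable concentration. If absorbance above about 320 nm is negligible, use the planned calculation. If a tail reaches 405 nm, measure protein in both samples by amino acid analysis and subtract the concentration-matched background before assigning dyes per molecule.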